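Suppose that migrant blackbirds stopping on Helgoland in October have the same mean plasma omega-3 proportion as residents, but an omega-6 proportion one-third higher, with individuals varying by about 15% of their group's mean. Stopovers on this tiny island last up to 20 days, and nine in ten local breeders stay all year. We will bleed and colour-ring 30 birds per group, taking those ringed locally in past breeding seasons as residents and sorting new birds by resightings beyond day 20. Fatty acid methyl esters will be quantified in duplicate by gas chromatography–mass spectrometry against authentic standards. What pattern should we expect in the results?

A local breeding ring does not prove that a bird winters on Helgoland, so some "residents" could be migrants yet to leave. With nine in ten staying, however, that means roughly three of the 30. Even with fully migrant-like plasma, they would raise the resident omega-6 mean by only about 3%, trimming the difference from 33% to about 29%. That gap is still roughly six standard errors, so the comparison holds.

Expect a clearly higher omega-6 proportion in migrants, by around 30%, with some overlap between individuals. Omega-3 proportions should be similar in both groups, giving migrants a correspondingly higher ratio of omega-6 to omega-3.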